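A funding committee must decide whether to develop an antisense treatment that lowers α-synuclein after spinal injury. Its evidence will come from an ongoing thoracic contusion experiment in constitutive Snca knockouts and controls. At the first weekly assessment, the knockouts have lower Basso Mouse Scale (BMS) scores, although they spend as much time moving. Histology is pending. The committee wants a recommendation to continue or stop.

Most people would first compare recovery curves and recommend stopping.

**1. Why is that premature?**

Injured knockouts can trail by around two points even with superior axon sparing. The lesion probably unmasks inadequate dopamine drive, which ordinary activity levels cannot exclude. The committee could abandon a protective target.

**2. What should be measured before the vote?**

Use a dopaminergic drug as a probe. On days 7 and 14, obtain blinded scores for both genotypes, administer the D1/D5 agonist SKF-81297 intraperitoneally at 1 mg/kg, and repeat scoring 15 minutes later with the same raters. Compare individual gains between genotypes. Record movement for 10 minutes with and without drug. Because this approach has little validation, include randomized vehicle groups.

**3. How does the answer guide funding?**

A short-lived gain in knockouts alone, without extra activity, suggests surviving but underdriven circuits and weakens the case for stopping. No response leaves damage, dosing and other transmitters unresolved. Neither outcome establishes therapeutic benefit. Judge protection histologically, then test temporary suppression after injury, which may not share the lifelong knockout's problem.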